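How do you know that a mutant has lost only what you meant it to lose? In yeast, the Orc4-R267A variant of the complex that marks replication origins is supposed merely to stop consuming ATP. In demanding binding assays, it also loses the boost that ATP gives to its hold on DNA.

The bacterial defence enzyme ThsA, expressed in leaves, goes astray in the other direction. Mutations intended to stop it sensing its signal can activate it and kill the tissue, possibly because the sensing region also restrains the enzyme. In each case, a property assumed to be untouched has shifted.

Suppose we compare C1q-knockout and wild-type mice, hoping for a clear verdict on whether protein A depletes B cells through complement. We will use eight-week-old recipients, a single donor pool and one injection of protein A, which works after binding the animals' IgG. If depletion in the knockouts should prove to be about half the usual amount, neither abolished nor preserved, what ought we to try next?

Before adding animals to sharpen that estimate, ask what the comparison takes to be unchanged. When one alteration reaches two functions, replication only measures their combined effect more precisely.

The yeast experiment presumes normal DNA binding, the leaf experiment normal restraint, and ours a normal supply of antibody. Mice that have always lacked C1q probably differ in that supply. The parallels cannot tell us the direction, but inferior complexes would create the appearance that complement does half the work. Because the suspected defect circulates in the blood, we can address it without making another mutant.

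Repeat the experiment with a common IgG supplement in both genotypes. Simply confirming similar totals would miss subclass differences, which can decide whether depletion happens at all. A day before transferring cells, give protein A and vehicle groups 1 mg each mouse of the same polyclonal human IgG, intraperitoneally. Challenge four hours after transfer and count at 72 hours. Expect the knockouts to catch up. Since extra IgG might hide a modest contribution from C1q, repeat at a submaximal protein A dose if a partial role matters.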